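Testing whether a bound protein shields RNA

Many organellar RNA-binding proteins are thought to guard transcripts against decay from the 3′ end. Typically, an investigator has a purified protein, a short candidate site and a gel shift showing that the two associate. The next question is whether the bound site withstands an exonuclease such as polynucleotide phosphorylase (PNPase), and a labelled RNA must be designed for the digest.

End the RNA 0–1 nt after the site, with a 3′ hydroxyl. A loading tail seems helpful, but even about 8 nt may let PNPase engage and degrade through the occupied site. Expect no shorter band. Instead, divide the surviving full-length signal by that in a protein-only lane, and confirm that the RNA disappears when BSA replaces the protein. Map boundaries separately, using tailed RNA and Dis3. Evidence for this design comes from one yeast protein and laboratories report mixed results, so compare both kinds of end with your own protein.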